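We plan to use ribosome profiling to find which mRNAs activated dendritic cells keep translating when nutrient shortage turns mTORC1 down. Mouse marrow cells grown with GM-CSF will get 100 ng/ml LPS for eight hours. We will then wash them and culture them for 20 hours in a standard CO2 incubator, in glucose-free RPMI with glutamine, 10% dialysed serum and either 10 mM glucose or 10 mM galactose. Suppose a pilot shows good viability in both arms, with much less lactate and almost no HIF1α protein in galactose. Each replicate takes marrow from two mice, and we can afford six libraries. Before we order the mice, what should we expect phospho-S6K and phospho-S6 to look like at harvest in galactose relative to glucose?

Galactose enters glycolysis slowly, and the low lactate fits that. Since mTORC1 supports HIF1α production, it is tempting to read the missing HIF1α as evidence that energy stress has activated AMPK and shut mTORC1 down. That would predict much weaker phospho-S6K and phospho-S6.

If the blots instead came back equally strong, what would I have missed? Most likely, the cells were never short of energy. They still have glutamine, other amino acids, serum growth factors and oxygen, so respiration could maintain ATP while the main inputs to mTORC1 remain present.

The strongest objection is that LPS makes these cultures produce nitric oxide, which inhibits respiration and leaves them dependent on glycolysis. But the switch comes at eight hours, probably before that damage is complete. Less HIF1α should also mean less inducible nitric oxide synthase, and slow sugar metabolism may limit its NADPH supply. Above all, cells with neither respiration nor much glycolysis should be dying after twenty hours. These are healthy, which suggests that their mitochondria are carrying the load.

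HIF1α can disappear without mTORC1 changing, because its stability in air depends on nitric oxide and metabolites that restrain its hydroxylases. Residual glucose seems an unlikely confounder after washing and with dialysed serum. Direct sensing of low glycolytic intermediates could trim mTORC1 activity, but continuing galactose flux should soften that. Fading LPS stimulation would affect both arms.

I therefore expect phospho-S6K and phospho-S6 in galactose to be close to their glucose levels, with at most a modest fall. I am moderately confident, enough that I would not commit six libraries to this as an mTORC1-low comparison. Before ordering the full cohort, I would blot one pilot culture at the planned harvest for both phosphoproteins and their totals, including a rapamycin-treated glucose well to show what real inhibition looks like.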